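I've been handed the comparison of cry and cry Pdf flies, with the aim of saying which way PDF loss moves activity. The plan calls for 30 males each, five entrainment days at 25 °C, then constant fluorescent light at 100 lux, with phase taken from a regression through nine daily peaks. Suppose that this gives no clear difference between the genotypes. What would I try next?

Before adding flies, I should notice that the whole comparison sits at one value of a background condition. An effect that is positive at one end of a range and negative at the other can look small or erratic in between. More replicates at that value would tell me nothing about either end.

For these flies, brightness is such a condition. Although cry controls barely respond, cry Pdf flies peak several hours after them near 30 lux and several hours before them at 300 and above. The mechanism is unresolved, and I can't predict the phase at 100 lux, but I might dismiss PDF after sampling only the transition. The regression would blur things further, since the mutant rhythm fades after four or five cycles.

My next attempt would cross both genotypes with 30, 300 and 1,000 lux at the tubes, keeping 30 flies per group and the same entrainment and temperature. I would use each fly's cosine peak on day two, and compare circular means. If neighboring intensities differed by nearly twelve hours, I would add levels between them, because the direction of such a jump is ambiguous. Unless the sign held across intensities and in a repeat series, I would report each shift with its lux value attached.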